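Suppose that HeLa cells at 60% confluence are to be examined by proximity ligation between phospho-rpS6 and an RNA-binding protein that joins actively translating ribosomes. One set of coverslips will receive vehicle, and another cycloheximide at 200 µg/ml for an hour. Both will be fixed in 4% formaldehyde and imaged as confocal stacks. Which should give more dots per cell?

Notice that one set spends a long time alive under a treatment meant merely to hold things still. Given time, cells answer such interference by shifting their physiology. Even replating makes MC3T3-E1 bone precursors switch on a stress signal, Xbp1 splicing, for hours, possibly through membrane tension, so that apparently resting controls are not at rest.

The hour of drug may likewise replace the state of interest with a stressed one. Expect markedly fewer dots than with vehicle. Anyone who took the treated cells as the better preserved would underestimate the association.

That direction is an observed fact, resting on one protein. Strong, prolonged cycloheximide lowers its signal, as does the irreversible inhibitor emetine. Both induce eIF2α phosphorylation, so initiation arrest is the probable, though unproven, explanation. For preservation, use cycloheximide at 100 µg/ml for 15 minutes at 37 °C and fix promptly. Accept this treatment if background-corrected counts are close to vehicle and a parallel blot shows eIF2α phosphorylation at baseline.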